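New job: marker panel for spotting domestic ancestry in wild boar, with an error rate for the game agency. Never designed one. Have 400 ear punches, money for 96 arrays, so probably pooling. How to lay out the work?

I'd use pools to find markers, then individual genotypes to measure the error rate, which pools cannot give you. First agree with the agency what must be detected: first and second backcrosses average 25% and 12.5% domestic ancestry.

Set aside 150 boar for validation. From the rest, make about eight regional pools of 25, excluding suspected hybrids and close relatives. Add four domestic pools covering local commercial and outdoor breeds, which you may need to source. Extract individually, quantify by fluorescence and mix equal masses. Triplicates use 36 arrays, leaving 60 for individuals, including all members of one pool, to calibrate pool frequencies and check for hidden admixture. Look at public pig and boar genotypes first, since good coverage of your populations could make pooling unnecessary.

Choose about 96 well-spaced SNPs with the largest frequency differences consistent across regions, and add MC1R and NR6A1. Convert them to KASP or an amplicon panel, expecting to keep 60 to 80. Reserve money for this now, even at the cost of arrays.

Set ancestry thresholds using simulated crosses, preferably from individual genotypes. Even calibrated pools can exaggerate divergence and flatter error rates, possibly because rare alleles read as absent. If simulating from pools, measure the Fst inflation using the animals typed both ways. Replace frequencies of 0 and 1 with about 0.025 and 0.975, then shift boar and pig frequencies towards each other until panel Fst falls by at least that inflation.

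Then test the untouched boar, domestic pigs and any known hybrids. Report false positives and misses separately for each hybrid class, with an inconclusive category. No false positives among 150 reliably wild animals supports a rate below about 2% with 95% confidence. Tell the agency that older backcrosses will often be missed.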